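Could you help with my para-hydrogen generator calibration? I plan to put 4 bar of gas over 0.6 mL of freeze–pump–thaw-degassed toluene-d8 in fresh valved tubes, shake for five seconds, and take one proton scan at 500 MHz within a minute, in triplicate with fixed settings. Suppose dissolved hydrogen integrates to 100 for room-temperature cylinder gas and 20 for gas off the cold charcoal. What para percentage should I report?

Only ortho-hydrogen gives an NMR signal, so your measurement counts the ortho molecules remaining, and any para-to-ortho conversion in the tube would make the generator look worse than it is. The question is whether much can convert in a minute.

Conversion needs something that breaks the equivalence of the two protons, usually a paramagnetic species or a metal complex that binds hydrogen reversibly. You have removed oxygen by degassing, added no catalyst and used fresh tubes. In clean solvent, conversion takes roughly tens of minutes to hours, and the headspace gas converts more slowly still. The much shorter proton T1, of the order of seconds, describes magnetisation recovering within the ortho population and does not interconvert the isomers. Even with an illustrative conversion time constant of one hour, a full minute would shift your result by only about one percentage point, so no correction is warranted.

Room-temperature hydrogen is 75% ortho and 25% para. With the same pressure, sample temperature and acquisition settings, the integral is proportional to the ortho fraction. Your cooled gas is therefore 75% × 20/100 = 15% ortho, leaving 85% para.

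Report 85% para-hydrogen, with the standard deviation from your triplicates. For orientation, an uncertainty of 2 units in the integral of 20 corresponds to 1.5 percentage points in the para content.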